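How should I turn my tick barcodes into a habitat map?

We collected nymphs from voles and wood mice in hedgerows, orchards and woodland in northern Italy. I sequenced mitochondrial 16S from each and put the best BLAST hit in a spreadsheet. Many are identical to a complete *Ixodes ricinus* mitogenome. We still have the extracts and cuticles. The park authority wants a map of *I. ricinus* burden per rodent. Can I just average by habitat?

Averaging now could map another rodent tick as *I. ricinus*. The 16S region of mitogenome JN248424.2 carries that name but matches *I. acuminatus*, so even demanding 100% identity won't protect your counts. Settle the names first.

1. List the region's rodent ticks, with synonyms, and check that each has 16S references. A missing species cannot produce a rival hit.
2. Collect several independent sequences per species, preferably from morphologically identified vouchers. Sequence your own where necessary.
3. Align your reads with the same stretch of every reference, mitogenomes included, and build a bootstrapped maximum-likelihood tree.
4. Check that your top hit clusters with independently identified *I. ricinus*. This matters most. If it sits elsewhere, set it aside pending verification and reassign the nymphs that matched it.
5. Confirm with COI and the cuticles' morphology.

Then divide confirmed *I. ricinus* by rodents examined in each habitat, reporting provisional ticks separately. One bad record doesn't establish how common the problem is, but your tree will show whether your map depends on a doubtful one.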